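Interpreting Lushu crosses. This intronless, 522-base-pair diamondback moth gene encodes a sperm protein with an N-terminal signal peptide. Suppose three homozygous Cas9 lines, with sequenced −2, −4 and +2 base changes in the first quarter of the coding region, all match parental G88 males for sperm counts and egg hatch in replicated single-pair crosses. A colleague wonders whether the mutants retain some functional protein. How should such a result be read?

Read it as good evidence that Lushu is not needed for normal sperm numbers or egg hatch when a female mates with a single male. Residual functional protein is an unlikely explanation.

None of the three changes is a multiple of three, so each shifts the reading frame. The gene encodes about 173 amino acids, and a shift in its first quarter leaves at most about 43 correct residues, roughly half of which would be the signal peptide that is normally cleaved off. Nearly all of the mature protein is lost.

For the colleague to be right, the mutants would need some way around the frameshift. Skipping the damaged exon can rescue other genes, but this one has no introns. Translation might restart at a downstream methionine, but that product would lack the signal peptide and would not enter the secretory pathway to reach its normal destination. The transcript may well persist, since intronless messages can escape nonsense-mediated decay, but it would still encode a scrambled, truncated product. The alleles also cover both incorrect reading frames, with −2 in one and −4 and +2 in the other, so their agreement cannot reasonably be put down to a peculiarity of one mutant sequence.

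The lines can be treated as nulls. The conclusion applies to the traits measured, since single-pair crosses do not test how sperm fare against those of a rival male.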